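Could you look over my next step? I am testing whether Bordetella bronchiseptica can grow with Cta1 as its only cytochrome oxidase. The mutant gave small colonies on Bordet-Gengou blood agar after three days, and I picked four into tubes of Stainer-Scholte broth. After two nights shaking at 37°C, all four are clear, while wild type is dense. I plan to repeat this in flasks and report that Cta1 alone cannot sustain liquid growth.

Change the plate before you repeat it. This strain fails in Stainer-Scholte broth when taken straight from blood agar, yet grows much like wild type after a passage on Stainer-Scholte agar. Nobody knows why, but flasks would repeat the same troublesome transfer.

Solidify your supplemented broth with about 1.5% agar, restreak both strains once, and check daily at 37°C, provisionally allowing two to three days. Then inoculate broth at equal density from both kinds of plate. Growth only from Stainer-Scholte agar means that your clear tubes reflected the previous medium.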